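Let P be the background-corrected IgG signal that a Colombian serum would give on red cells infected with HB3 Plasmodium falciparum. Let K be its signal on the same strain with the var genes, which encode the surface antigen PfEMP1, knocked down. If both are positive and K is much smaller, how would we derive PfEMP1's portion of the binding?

Parental binding sums PfEMP1 binding and other binding, B, so the portion is 1 − B/P. Substituting K assumes that it measures B alone. Yet in strains 3D7 and E8B, with Kenyan and Papua New Guinean sera, knock-down binding is about double that left by deleting SBP1, a PfEMP1 trafficking protein. If HB3 shares this gap, your answer will depend on the baseline. Measure a matched SBP1 knockout's corrected signal, T, with the same serum. Whenever T is smaller than K, give both 1 − K/P and 1 − T/P.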